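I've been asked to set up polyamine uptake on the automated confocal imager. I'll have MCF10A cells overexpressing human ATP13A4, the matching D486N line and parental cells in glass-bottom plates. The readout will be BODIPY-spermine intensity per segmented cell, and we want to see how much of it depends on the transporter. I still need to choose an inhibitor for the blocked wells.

Imaging won't change how these cells respond. Benzyl viologen lowers native MCF7 uptake, but it doesn't detectably dim these overexpressers, although active ATP13A4 boosts uptake at least tenfold. I'd wrongly conclude that the transporter was idle.

I'll give all three lines vehicle or the spermidine analog MGBG at 10 µM for 30 minutes, then 1 µM probe for 2 hours, and image promptly with a viability stain. MGBG cuts this uptake, though I shouldn't count on dark wells. My measure of ATP13A4 will be wild-type intensity minus inactive D486N intensity.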